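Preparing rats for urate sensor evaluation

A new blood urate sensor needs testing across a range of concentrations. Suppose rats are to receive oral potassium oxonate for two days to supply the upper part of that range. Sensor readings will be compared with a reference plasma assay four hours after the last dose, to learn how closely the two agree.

Confirm that dosing widens the range. In chow-fed ICR mice, one to three days of oral oxonate (1.5 g/kg twice daily) produces no detectable plasma increase at four hours. Laboratories differ in their results, and rats need their own check. Compare oxonate with saline, matching feeding and handling, at one, two, four and eight hours after the final dose. Adding 1.5 g/kg inosine per dose brings those mice to roughly 120 µM, though rats may respond differently. Test the sensor within any adequate window you find, and otherwise pilot added inosine.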